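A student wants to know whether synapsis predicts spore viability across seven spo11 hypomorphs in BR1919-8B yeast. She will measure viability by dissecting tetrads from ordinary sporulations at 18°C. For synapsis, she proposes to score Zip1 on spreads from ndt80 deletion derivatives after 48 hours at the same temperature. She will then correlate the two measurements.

1. Why must she first switch the spreads to the NDT80 strains that she dissects?

Her spores come from an unarrested meiosis. The proposed arrest lifts some severe hypomorphs from rare, partial synaptonemal complex (SC) to some SC in almost all prophase nuclei, whereas others have proved in practice to respond little. She could wrongly conclude that alleles with poor viability synapse well.

2. Would a wild-type control or a single correction factor save the original design?

Neither would. Wild type synapses fully with or without arrest, and one factor cannot correct an uneven gain that changes the gaps between alleles and perhaps their order.

3. How should she obtain the synapsis values?

She should keep all strains at 18°C, harvest near peak SC at 30 hours, and stain for Zip1 and Red1. Scoring at least 100 Red1-positive nuclei per strain roughly aligns stages. Zero or one Zip1 line is no SC, two or more is partial, and lines throughout are full. Although not shown to rank alleles better than arrest, these scores describe the meiosis that makes her spores, so she should correlate them with viability.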